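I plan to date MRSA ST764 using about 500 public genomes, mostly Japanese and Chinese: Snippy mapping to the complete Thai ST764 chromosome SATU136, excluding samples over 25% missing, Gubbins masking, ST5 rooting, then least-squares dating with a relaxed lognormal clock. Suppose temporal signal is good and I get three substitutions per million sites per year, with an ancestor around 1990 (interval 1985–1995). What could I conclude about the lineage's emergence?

Let me check the rate first. Three substitutions per million sites across a chromosome of about 2.8 Mb is roughly eight per genome per year, which is plausible for S. aureus, if towards the fast end. With recombination masked and good temporal signal, that gives the clock plenty of information.

Could having mostly Japanese and Chinese genomes distort the date? The age of the ancestor depends on capturing the deepest split, and a few genomes from each side are enough for that. To push it much earlier, an older branch would have to be missing altogether. ST764 is mainly an East Asian lineage, so 500 genomes concentrated there are a sensible sample. The Thai reference is itself ST764, so it should serve both countries well, while ST5 is the natural close outgroup.

The node to report is the common ancestor of the ST764 isolates. Their split from the ST5 outgroup lies further back, and first clinical recognition would normally come later. The date alone doesn't identify a country of origin.

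So you could conclude that the sampled ST764 population descends from a common ancestor around 1990, with an interval of 1985–1995 under your clock model. That supports ST764 being a young offshoot of ST5 that began diversifying in about the late 1980s to early 1990s.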